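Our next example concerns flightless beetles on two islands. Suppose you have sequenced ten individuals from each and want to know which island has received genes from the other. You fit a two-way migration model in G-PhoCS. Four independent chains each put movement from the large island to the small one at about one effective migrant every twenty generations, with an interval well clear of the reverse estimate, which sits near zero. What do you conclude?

Data like these arise when rare crossings leave a few immigrant lineages in an otherwise distinct population. Those lineages stand out, so their origin can be traced. Had either rate exceeded about one migrant per generation, mixing might have blurred that record, and repeated runs could disagree about both amount and direction. Here, though, one migrant in twenty generations means Nm is 0.05, and all four chains concur. So read the posterior as you normally would. Report low gene flow, mainly toward the small island, and give both credible intervals.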